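Comparing fertile relatives is meant to identify the mutation that restores pollen function in male-sterile maize. Insisting that every fertile plant carry it can eliminate the right gene, because crosses also select new restoring mutations elsewhere.

Particle sizing is meant to choose promising fusions of vaccine antigens to self-assembling peptides. Insisting on detectable particles can eliminate a potent candidate, which perhaps assembles only in tissue. Both screens treat a usual feature of success as compulsory.

**Worked case**

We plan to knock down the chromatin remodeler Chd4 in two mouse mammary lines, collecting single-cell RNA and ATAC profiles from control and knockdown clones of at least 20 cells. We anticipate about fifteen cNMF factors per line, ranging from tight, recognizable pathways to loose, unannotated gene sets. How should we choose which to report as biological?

Choosing invites a checklist drawn from the clearest examples, and its mistakes would all fall on responses of another kind. Requiring identical genes in both lines resembles requiring one mutation in every plant, while requiring coexpression resembles requiring particles. Cells that each derepress different genes would fail twice, making knockdown look too orderly. That pattern is suggested for ARID1A in pancreatic lines and is only a possibility here. Unlike a vaccine, moreover, a factor has no single decisive trial, so several tests must agree.

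Treat a recurrent, loose factor as a candidate axis of variability, whose cells need not resemble one another. Measure pairwise similarity among its top 5% of cells, using its top 20 genes. Correlate each clone's median usage with its median distance to the centroid in 30 principal components. Then permute each gene independently and refit 30 times. Report variability if similarity is unusually low and the dispersion correlation unusually high against those nulls, depth matching preserves the result, and usage follows ATAC peak entropy. Compare the lines on these properties, since their genes may differ.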